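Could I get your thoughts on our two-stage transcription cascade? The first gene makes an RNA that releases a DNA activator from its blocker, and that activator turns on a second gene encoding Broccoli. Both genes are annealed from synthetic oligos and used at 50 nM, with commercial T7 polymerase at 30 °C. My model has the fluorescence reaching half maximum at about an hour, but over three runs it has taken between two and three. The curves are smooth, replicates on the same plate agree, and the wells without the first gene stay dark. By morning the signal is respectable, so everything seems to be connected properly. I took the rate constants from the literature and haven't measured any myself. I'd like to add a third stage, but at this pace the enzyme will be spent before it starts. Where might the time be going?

My best bet is that your genes transcribe more slowly than the model assumes. Literature constants often come from 37 °C and intact promoters, while cooler reactions, nicked promoters and different enzyme lots can easily cost a factor of two or three. Your dark controls and consistent curves suggest the wiring is sound.

I'd look in this order:

- Slow transcription delays both stages. Try two to three times more polymerase, fresh DTT and inorganic pyrophosphatase, and move to 37 °C if the gates stay tight.
- Check which strand your activator completes. At the usual -12 junction, a nontemplate nick can roughly double response times at 30 °C, while a template nick runs close to an intact promoter. If either gene has a nontemplate nick, try a version with that strand continuous and the activator on the template side, updating any blocker and trigger to match.
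- Excess blocker soaks up the first RNA before any activator is freed. Concentration errors can make this threshold larger than intended, so titrate down to the least that keeps the gene off, often a 10 to 20% excess over activator.
- Release may be slow if the RNA folds over its toehold. Check it in NUPACK and aim for six to eight exposed bases.
- Broccoli may be folding poorly. Many T7 buffers lack potassium, so try about 40 mM KCl with 10 to 20 µM DFHBI-1T, bearing in mind that more salt inhibits the polymerase.

One plate should separate most of these. Alongside the full cascade, run the second gene with free activator, the blocked second stage with excess purified trigger RNA, and the cascade with twice the first gene. A shallow slope in the first control points to transcription or readout, and a gel showing plenty of RNA would implicate the readout. A lag only with purified trigger means slow release. If both start promptly and doubling the first gene roughly halves the lag, the time goes into making enough RNA to clear the blocker.

Compare slopes and onset times when you refit. Broccoli accumulates, so its half maximum partly reflects when the reaction runs down, and each stage may be switching much earlier than you think. If three stages still outlast the enzyme, add fresh polymerase partway through.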